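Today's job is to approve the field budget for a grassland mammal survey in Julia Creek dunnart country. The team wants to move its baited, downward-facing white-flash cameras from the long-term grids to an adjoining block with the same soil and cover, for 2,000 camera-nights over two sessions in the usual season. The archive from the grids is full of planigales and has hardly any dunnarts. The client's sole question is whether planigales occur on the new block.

The shortage of dunnart pictures makes me pause. These cameras can largely overlook resident Julia Creek dunnarts, which box traps detect something like ten times as often per night. If the team were offering planigale photographs as proof that it could find dunnarts, I would send the budget back.

But the client wants planigales. The archive therefore shows the target itself being detected, by this equipment, on occupied ground. That is exactly the evidence I need, and I have no reason to add box traps.

I will do the routine effort calculation, dividing independent planigale events by working camera-nights to get p, then using P = 1 − (1 − p)^n. With 2,000 nights, any rate above about one event per 430 nights gives at least 99%. Different labs have had mixed success with cameras, so I will check that threshold against the lower Poisson limit from our own archive. Spreading stations across the block will help with patchiness.

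I am approving the camera survey, with P to be reported if no planigales appear.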